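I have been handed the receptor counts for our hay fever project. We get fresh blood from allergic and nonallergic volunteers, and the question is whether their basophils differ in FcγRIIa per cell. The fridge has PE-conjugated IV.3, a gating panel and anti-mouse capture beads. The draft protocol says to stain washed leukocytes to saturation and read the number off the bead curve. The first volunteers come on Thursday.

What else will saturating IV.3 bind here? It only prefers FcγRIIa, and basophils carry roughly ten times more FcγRIIb. I would be counting IIa + f × IIb, where f is the fraction of IIb bound, so even an illustrative f of 0.1 could double my answer. Diluting would just undercount IIa.

Every measurement tube therefore needs FcγRIIb covered first. I will keep cells on ice in azide buffer, add Human TruStain FcX, and give them unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes. The Fc block alone cannot stop this cross-reaction. Without washing, I will add saturating IV.3 and the gating panel for about 20 minutes, then wash cold.

Beads get the same IV.3 concentration. I will fit log capacity against log fluorescence, convert the signals, subtract the converted fluorescence-minus-one background and report antibody-binding sites.

Labs disagree about this cross-reaction, so I will run unblocked tubes alongside. With 2B6, B cells should drop to near background while monocytes hold steady. If B cells stay positive, I will raise the 2B6.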